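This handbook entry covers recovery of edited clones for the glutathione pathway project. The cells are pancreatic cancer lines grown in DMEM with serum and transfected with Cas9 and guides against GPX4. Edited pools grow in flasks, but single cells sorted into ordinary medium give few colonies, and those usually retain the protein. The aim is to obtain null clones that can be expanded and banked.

Plates like these arise when null cells die after sorting and leave incompletely edited cells to form the colonies. The right supplement depends on what kills them. When GCLC is deleted, death is largely apoptotic, ferroptosis protection falls short, and cloning calls for fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol. Here the target is GPX4, whose loss does cause ferroptosis, so the usual protection applies.

1. Add 10 µM vitamin E to the pool and the collection plates, because it limits the lipid peroxidation that GPX4 would normally control.
2. Keep it present during expansion and after thawing, because the dependence persists.
3. Do not substitute the GCLC recipe, because extra glutathione cannot replace the missing enzyme that uses it.
4. Sequence and immunoblot each clone, because survival says nothing about genotype.
5. Withdraw vitamin E from a spare culture and measure viability and BODIPY C11 oxidation, because results in this pathway vary between labs. Rising oxidation and death, both prevented by vitamin E, confirm that the medium suits your line.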